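An assay that cannot separate a structure from its company will exaggerate what the structure contains.

Consider proteins escaping from the endoplasmic reticulum into the cytosol. You open cells gently, spin them, and call the supernatant cytosol. Yet small vesicles remain suspended, carrying protein that never escaped. A much harder spin is needed to separate them.

Or consider photosystems, the pigment-bearing complexes of photosynthesis. Loose pigment accompanies them through purification and is read as built in. If one strain consistently carries more, replicates simply reproduce the false difference, which further purification can remove.

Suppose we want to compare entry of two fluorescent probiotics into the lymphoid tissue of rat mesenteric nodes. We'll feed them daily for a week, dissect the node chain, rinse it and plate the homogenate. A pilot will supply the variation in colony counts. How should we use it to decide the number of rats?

Before calculating, ask what each replicate measures. The chain brings capsules and lymphatic vessels along, just as the supernatant brings vesicles. Bacteria lodged there would inflate entry, and more rats would only make the wrong comparison more precise.

In mouse airway nodes, outside bacteria alone can furnish hundreds to a thousand colonies. For rat gut that remains a suspicion, and washing is unlikely to settle it. Put imaging animals in the pilot, and count bacteria by compartment across whole sections stained for B-cell and T-cell zones, margins included. Use the colony count, N, to plan sectioning: imaging a fraction f should give about N × f sightings. Then calculate rat numbers from the variation in interior counts, and budget separate animals for culture.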